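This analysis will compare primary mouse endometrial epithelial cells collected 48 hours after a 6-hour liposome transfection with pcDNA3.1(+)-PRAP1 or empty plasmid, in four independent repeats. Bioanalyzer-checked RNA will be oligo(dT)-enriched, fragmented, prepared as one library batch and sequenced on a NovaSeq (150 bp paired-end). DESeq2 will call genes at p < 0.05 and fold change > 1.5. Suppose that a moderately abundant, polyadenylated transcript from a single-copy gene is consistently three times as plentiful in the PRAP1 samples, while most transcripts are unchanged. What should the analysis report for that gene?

Let's put rough numbers on this gene. With an assumed 20 to 30 million read pairs per library, a transcript contributing 20 fragments per million gives about 500 counts in controls and 1,500 with PRAP1. Counting noise is only about 3 to 5%. Even with biological variation of 20 to 30%, four repeats give a standard error of roughly 0.2 to 0.3 on the log2 scale. Our effect is 1.58, against a cutoff of 0.58.

Could plasmid-derived PRAP1 RNA use up the reads? Even if it took a generous 10% of the library, every other gene would lose the same proportion, making our raw ratio 2.7. DESeq2's median-of-ratios normalisation removes that shift because most transcripts are unchanged. We would have to lose nearly the whole library before depth became limiting. Nor should a moderately abundant transcript saturate oligo(dT) capture or sequencing.

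We might also worry that primary epithelial cells transfect poorly, diluting the response. That matters for estimating the effect per transfected cell, but our threefold difference is already present in the harvested samples, so there is no further dilution to apply.

We should therefore see the gene reported as significantly upregulated with PRAP1, with a fold change near 3 and a log2 fold change near +1.6, perhaps slightly lower if shrinkage is applied. It should pass both thresholds comfortably, and will very likely survive multiple-testing adjustment too.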